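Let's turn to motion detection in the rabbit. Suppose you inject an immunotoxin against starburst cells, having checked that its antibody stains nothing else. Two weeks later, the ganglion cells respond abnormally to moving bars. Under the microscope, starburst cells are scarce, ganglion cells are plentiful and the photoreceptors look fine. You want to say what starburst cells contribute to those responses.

A quick verdict could blame one cell class for the loss of two. Binding in fixed tissue doesn't establish what dies, and horizontal cells can disappear as extensively as starburst cells. Whether that happens in your rabbits needs checking. Cut through all the layers, establish calbindin labeling in controls, and count horizontal cells separately at matching eccentricities. Take one minus treated over control density, and set it beside the starburst figure. If the loss is large and a second marker agrees, your experiment leaves the starburst role open.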